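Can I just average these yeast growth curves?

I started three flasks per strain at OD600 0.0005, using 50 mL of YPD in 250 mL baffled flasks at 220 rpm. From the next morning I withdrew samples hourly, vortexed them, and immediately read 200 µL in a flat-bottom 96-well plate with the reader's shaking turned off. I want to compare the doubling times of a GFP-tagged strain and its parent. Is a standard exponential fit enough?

Yes, the standard fit is fine. Such dilute starts cause trouble when yeast grow undisturbed in the wells, forming scattered microcolonies that the beam samples unevenly. Yours grew in shaken flasks and entered the plate as fresh suspensions, so that cannot have happened. Subtract the blank, keep exponential-phase points within the reader's linear range, and regress ln(OD) on time separately for each flask. Doubling time is ln(2)/slope. Average those three estimates per strain, and report the difference with its confidence interval.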